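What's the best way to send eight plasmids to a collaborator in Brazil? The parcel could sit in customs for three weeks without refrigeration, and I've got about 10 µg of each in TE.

Spot them on filter paper and send them dry. Plasmid DNA keeps for months that way at ambient temperature, and nothing can leak.

1. Draw a small pencil circle on clean Whatman paper and label it, using a separate piece for each plasmid.

2. Pipette 1 to 2 µg into each circle, a few microliters at a time. Make a duplicate set in case the parcel is lost, and keep the remaining DNA frozen.

3. Let the spots dry completely, for about an hour. Seal each in its own small bag to prevent cross-contamination, then put them all in an outer bag with silica gel, since humidity is the main threat.

4. Before shipping, have your collaborator check with their institution's import office about permits, tax identification and the preferred courier. Paperwork is likelier to cause trouble than heat.

5. Enclose a packing list and a signed declaration on letterhead. If accurate, describe the contents as noninfectious, nonhazardous purified plasmid DNA for research only, with a nominal value. Check any material transfer agreements, and email the maps, antibiotic resistances and tracking number.

For recovery, your collaborator should cut out half of each spot with a fresh blade, soak it in 30 to 50 µl of TE for 10 to 30 minutes, and transform 2 to 5 µl into competent E. coli. They should then verify minipreps by digest or sequencing. Flag any plasmids that need a special strain or growth temperature, such as lentiviral or ccdB vectors.

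Sending 1 to 2 µg in about 20 µl of TE also works, as clean DNA tolerates three weeks unrefrigerated. Use screw-cap tubes with O-rings in a crushproof container. That's the better choice if they want to run a digest straight away. If any are unmodified Addgene plasmids, have them order those directly, since the terms generally restrict passing them on.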